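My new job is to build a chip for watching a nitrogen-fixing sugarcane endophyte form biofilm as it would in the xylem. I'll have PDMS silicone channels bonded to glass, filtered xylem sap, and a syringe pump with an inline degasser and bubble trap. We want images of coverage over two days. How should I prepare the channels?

Bubbles stripping off the cells are everyone's first fear with chips, but the degasser and trap should deal with them.

I'm less comfortable that the device copies a conduit's shape and contents without copying its lining. Settlement happens at that boundary, so a model can be faithful everywhere else and still stay empty. My cells would meet silicone and glass where the plant offers cellulose-rich walls. I could spend weeks altering the inoculum, or decide that the organism lives mostly in suspension.

In static sap, bare glass can greatly understate a xylem bacterium's biofilm capacity, probably because the wall is missing, and a dopamine-anchored carboxymethyl cellulose coat can help considerably. For this endophyte that's only a suspicion, so I'll check the lining before anything else.

I'll dissolve the conjugate at 20 mg/mL, add 20 µL of 1 M NaOH per mL, fill half the channels, and leave them overnight at 37°C before rinsing three times. Flat scraps treated alongside will let me check the water contact angle, which should drop to about 15° on glass and 46° on PDMS. Then I'll run coated and untreated channels with the same culture at the same slow flow, since stagnant or fast-moving sap can give less biofilm. Each kind gets a cell-free control. If the coated channels show more coverage above their controls across independent cultures, coating becomes my standard preparation.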